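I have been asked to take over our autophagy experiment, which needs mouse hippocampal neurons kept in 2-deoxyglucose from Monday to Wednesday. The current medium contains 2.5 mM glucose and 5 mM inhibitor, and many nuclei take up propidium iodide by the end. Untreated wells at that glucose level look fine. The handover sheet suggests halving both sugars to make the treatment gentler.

Halving both would probably kill more cells. At this ratio, survival worsens as absolute glucose drops, despite the smaller inhibitor dose. My healthy untreated wells only show that 2.5 mM suffices without a competitor.

I'll go upward instead, running glucose/inhibitor at 10/20 and 5/10 mM beside the present mixture. Each gets a control with equal glucose and mannitol replacing the inhibitor. I'll score propidium iodide-positive over Hoechst-positive nuclei at 48 hours and choose a mixture without excess death. I expect 10/20 to pass, but the cutoff is poorly established, so I'll repeat across dissections.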